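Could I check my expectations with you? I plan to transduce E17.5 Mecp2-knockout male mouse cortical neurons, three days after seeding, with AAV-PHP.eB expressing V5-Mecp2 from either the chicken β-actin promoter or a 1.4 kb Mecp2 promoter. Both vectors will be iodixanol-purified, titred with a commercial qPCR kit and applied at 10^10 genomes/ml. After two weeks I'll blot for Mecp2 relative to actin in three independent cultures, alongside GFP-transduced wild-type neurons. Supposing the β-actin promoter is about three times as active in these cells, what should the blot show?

Let's walk from the virus tube to the membrane and see what could distort a threefold difference. We start with delivery. Iodixanol can stress neurons, but a stock of roughly 10^12 to 10^13 genomes/ml is diluted a hundredfold or more, leaving a fraction of a percent at most. Plastic adsorbs some virus, but identical capsids handled alike should suffer similar losses. Titration by qPCR can be biased, yet one assay against a shared sequence largely cancels that bias. We would need a threefold mismatch between preparations to erase the difference, whereas a modest shift is more likely.

Next we ask whether the dose flattens the response. With a few hundred thousand neurons per ml, we have roughly tens of thousands of genomes per cell, so most should be transduced. PHP.eB needs LY6A to cross the blood-brain barrier, but we have no barrier in a dish. Only a small fraction of those genomes become active templates, so there is little reason to expect saturated expression. Excess Mecp2 can harm neurons, but it would take substantial loss of the highest expressers to hide the difference, and we would probably see that in the cultures.

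Finally, we have the labels. V5 adds only about 1.4 kDa and is common to both constructs, so any effect on stability or detection cancels. GFP should leave endogenous Mecp2 essentially unchanged, and the chicken promoter doesn't drive the cells' own actin, so our reference holds.

We should therefore see a band near 75 kDa in both transduced knockout samples, perhaps slightly above the wild-type band, with roughly three times as much Mecp2 per actin from the β-actin promoter, provided detection is linear. The promoter ratio alone doesn't tell us where either sits relative to wild type, since that also depends on active copy number and transcript handling. Probing with anti-Mecp2 will give us that comparison.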